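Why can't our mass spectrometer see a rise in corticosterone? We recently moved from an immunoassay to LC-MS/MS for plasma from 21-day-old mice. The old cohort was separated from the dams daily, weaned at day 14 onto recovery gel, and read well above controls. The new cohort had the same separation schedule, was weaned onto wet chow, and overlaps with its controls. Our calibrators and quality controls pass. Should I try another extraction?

Look at the food first, because the rise may really be absent. Low-protein, vitamin-free gel alone can leave pups light and their corticosterone high, plausibly through malnutrition, whereas wet complete chow tends to leave both near normal. No extraction will recover a difference the animals never had. Run archived plasma from the gel cohort and its controls on the new instrument, and compare body weights. Direct evidence on diet is limited, so confirm it by piloting both foods alongside normally reared litters. If you return to gel, call the model combined separation and nutritional stress.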